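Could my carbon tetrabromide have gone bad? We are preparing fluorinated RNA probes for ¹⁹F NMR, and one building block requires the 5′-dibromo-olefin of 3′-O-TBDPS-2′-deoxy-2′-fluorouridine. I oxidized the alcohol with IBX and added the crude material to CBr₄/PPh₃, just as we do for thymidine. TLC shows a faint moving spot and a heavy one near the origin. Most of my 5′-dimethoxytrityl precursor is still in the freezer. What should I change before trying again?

**Best answer:** Suspect the unprotected uracil before the bottle. Thymidine tolerates this sequence, but the fluorouridine tends to end up as a polar dead end, so put a benzoyl on N3 before experimenting with drying or equivalents.

Take the precursor from the freezer, since its trityl keeps the 5′-oxygen from being acylated. Give it 3–4 hours at room temperature in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine. Work it up, then free the alcohol using 3% trichloroacetic acid in dichloromethane and 3 equivalents of triethylsilane for an hour. Following a bicarbonate wash and a column, NMR should show no imide NH and a benzoyl carbonyl around 168–170 ppm.

Now repeat your oxidation and olefination on a pilot scale. A yield near 50% for the pair is reasonable. Look for a vinyl doublet around 6.25 ppm in CDCl₃ and a 1:2:1 isotope cluster in the mass spectrum. If the origin spot still dominates, check that the benzoyl survived instead of heating the mixture.

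The polar material has no established structure. Attack of the base on the aldehyde is only a plausible explanation.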